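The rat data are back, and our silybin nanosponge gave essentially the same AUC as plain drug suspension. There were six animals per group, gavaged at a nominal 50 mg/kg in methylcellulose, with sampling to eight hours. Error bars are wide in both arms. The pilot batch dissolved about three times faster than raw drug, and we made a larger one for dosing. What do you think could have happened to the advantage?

My first suspicion is that the larger batch didn't match the pilot, since only the pilot is known to dissolve faster. However, six rats per group with wide scatter could also hide a real benefit. I'd check these in order.

1. The dosing batch may contain more crystalline drug or aggregates, because larger batches dry more slowly. Compare both batches with raw silybin by dissolution and powder diffraction. If it has changed, pool several pilot-sized batches.

2. The actual dose may have been low. Assay that batch, and confirm that 50 mg/kg meant silybin rather than total powder. Assay mock doses through the gavage needle too, since particles settle. Correct the AUC for delivered dose, and stir continuously next time.

3. The advantage may have been lost in the vehicle or gut, where released silybin can recrystallise. Hold the suspension for your actual dosing delay, then test it in a small volume of acid followed by simulated intestinal fluid. If it has deteriorated, mix immediately before dosing. If concentration peaks and then falls, try HPMC as a precipitation inhibitor.

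4. The study may be inconclusive. Calculate the AUC ratio and its confidence interval from log-transformed individual values. An interval of 0.5 to 2 leaves room for a doubling. If concentrations were still substantial at eight hours, you may also have missed late absorption.

5. Metabolism may be masking the gain. Silybin is rapidly conjugated and excreted in bile, so if you measured only parent drug, reassay spare plasma after glucuronidase and sulfatase treatment.

Start with the assay and dissolution comparison, which take a day or two and need no animals. For a repeat, standardise fasting, sample from 15 minutes to 24 hours, and size the groups from your observed variability. Include a solubilised silybin arm. If that also fails to beat the suspension, dissolution probably isn't limiting, and a phospholipid complex is a sensible fallback.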